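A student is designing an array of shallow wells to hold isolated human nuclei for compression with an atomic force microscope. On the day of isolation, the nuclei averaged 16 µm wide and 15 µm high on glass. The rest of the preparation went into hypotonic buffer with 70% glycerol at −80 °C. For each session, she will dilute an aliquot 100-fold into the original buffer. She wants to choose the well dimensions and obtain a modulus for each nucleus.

Nuclei stored this way can stay about a quarter narrower and a third shorter than fresh ones, even after returning to their original buffer.

**Question 1. What dimensions should she plan around?**

She should multiply fresh width by 0.74 and fresh height by 0.67, giving about 11.8 µm and 10.1 µm, and only then add clearance. Wells drawn from the fresh figures could be loose and too deep for the probe to reach their contents. These factors are provisional because they rest on one cell line and protocol. They do not cover fixed nuclei, nuclei frozen inside cells or other storage media.

**Question 2. How does she get figures reliable enough for fabrication?**

She splits one preparation and measures at least 20 fresh and 20 thawed nuclei in the final buffer, on the intended surface. Width is the average of the long and short optical axes. Because adhesion flattens nuclei, height needs its own measurement, either from a calibrated image stack or from the difference between probe contact positions on the nucleus and the nearby substrate. Slow recovery has not been established, so she repeats this at her working delay after thawing. She then designs around the whole thawed distribution, using several well sizes if necessary.

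**Question 3. How should she calculate and compare stiffness?**

For each nucleus, she takes R as half its width and h as its height. The adhesive contact radius, √(R(2R − h)), goes into a two-plate contact model that includes adhesion. She compares results at matched storage history, indentation and frequency, and plots them against size. Apparent modulus varies roughly as R^−2.2 across cell lines, so shrinkage might double it, although that extrapolation needs checking against a fresh control. A softer, more viscous response at shallow indentation can survive storage, so seeing it does not show that size was preserved.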